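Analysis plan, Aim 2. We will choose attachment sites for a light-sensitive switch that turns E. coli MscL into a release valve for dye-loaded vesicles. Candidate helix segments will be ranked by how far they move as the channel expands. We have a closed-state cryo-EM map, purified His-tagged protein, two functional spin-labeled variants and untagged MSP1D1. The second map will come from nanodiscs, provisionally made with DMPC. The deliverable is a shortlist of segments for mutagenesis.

A ranking rushed through in DMPC would probably compare two closed structures and mistake noise for motion. Bulk thickness misleads in discs, where long, saturated DSPC, assembled far below its 55 °C melting point, favors flattened MscL.

We will therefore prepare DSPC discs alongside DOPC controls. Lipid dissolved in 20 mM cholate and 0.05% DDM will be combined at 1:1:80 protein:scaffold:lipid for 40 minutes at room temperature. Overnight detergent adsorption at 4 °C and nickel purification will follow.

Because the evidence is narrow and the mechanism unproven, imaging will depend on a DEER distance screen. With measured distribution P and simulated closed distribution Q each summing to one, we will compute overlap, Σ√(PQ), and earth mover's distance, Σ|F_P − F_Q|Δr, where F is cumulative and Δr is bin width. DSPC must reproducibly give less overlap and more distance than DOPC.

Initial classification will impose no symmetry. We will rank helix displacements only, since side chains are unlikely to resolve, and treat the endpoint as expanded rather than fully open.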